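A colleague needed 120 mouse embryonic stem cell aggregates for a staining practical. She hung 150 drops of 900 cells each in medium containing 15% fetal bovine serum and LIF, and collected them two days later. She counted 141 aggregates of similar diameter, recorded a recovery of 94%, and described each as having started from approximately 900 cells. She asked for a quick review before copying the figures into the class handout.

Equating drops with aggregates goes wrong when these cells are hung in serum-free N2B27, where each drop tends to produce several of differing size. Her drops contained serum and LIF, in which one aggregate per drop is the proper expectation. The denominator of 150 is therefore sound, and 141 divided by 150 is 94%. About 900 starting cells is also a fair nominal description, and the few missing aggregates are consistent with ordinary handling losses. She has enough for the practical, and the figures can go into the handout unchanged.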